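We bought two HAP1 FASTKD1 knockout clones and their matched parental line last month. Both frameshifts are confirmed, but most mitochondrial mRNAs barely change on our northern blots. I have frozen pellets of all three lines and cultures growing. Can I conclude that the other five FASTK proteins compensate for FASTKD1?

First find out whether all five are there. Parental HAP1 sometimes lacks FASTKD2, which would leave both clones missing two members. This is not seen in every laboratory, so examine the parent you received.

1. Run RT-PCR and immunoblots for the whole family, including FASTKD1, beside expressing cells such as 143B for FASTKD2. Use total lysate and enriched mitochondria, with a mitochondrial loading control.

2. If FASTKD1 itself is absent, your edits removed nothing, and you need an expressing line.

3. If FASTKD2 is absent, say so and limit your conclusions to the expressed relatives. Restore it in parent and clones. A shrinking knockout effect would support compensation, though restoration may change nothing.

4. Probe the clones for the family, MRPP1 and ELAC2, since levels can move either way after editing. Verify that FASTKD1 rescue resets any shifts.

5. Test expressed candidates by comparing single and double knockouts, following each precursor and mature RNA. A mild phenotype alone does not demonstrate compensation.

6. Assay mitochondrial translation before calling function preserved or lost.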